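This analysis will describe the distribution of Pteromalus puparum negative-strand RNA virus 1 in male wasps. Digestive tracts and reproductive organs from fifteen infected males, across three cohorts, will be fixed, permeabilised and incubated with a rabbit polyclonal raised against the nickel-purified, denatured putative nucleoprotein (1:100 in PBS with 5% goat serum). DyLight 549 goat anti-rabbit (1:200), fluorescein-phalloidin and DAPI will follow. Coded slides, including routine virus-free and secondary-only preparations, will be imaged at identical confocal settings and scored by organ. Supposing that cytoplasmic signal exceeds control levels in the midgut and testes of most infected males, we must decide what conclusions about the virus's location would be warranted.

The first consideration is whether the fluorescence could come from the wasp itself. Insect gut can autofluoresce, and a polyclonal serum used at 1:100 may recognise host proteins. However, secondary-only preparations reveal autofluorescence and secondary binding, while virus-free tissues given the full stain reveal cross-reaction of the primary. With identical settings and coded slides, these backgrounds would explain the result only if they were consistently greater in infected males, in two different organs and across cohorts. That is unlikely. The same comparison largely covers antibodies against contaminants from nickel purification, and any bleed-through from phalloidin should be shared by both groups.

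A second consideration is that an antibody raised against denatured protein might recognise folded nucleoprotein poorly, or penetrate some tissues unevenly. Polyclonal sera usually recognise several accessible epitopes, and the supposed positive signal shows that recognition is adequate here. These limitations would cause missed antigen, so they weaken conclusions about unstained regions without undermining the positive ones.

Finally, nucleoprotein is not equivalent to infectious virus. Midgut signal could in principle represent ingested material, but cytoplasmic staining, with phalloidin and DAPI distinguishing the cells from the lumen, fits infected cells much better. Ingestion would also be a poor explanation for signal in the testes.

The warranted conclusion is that viral antigen, the putative nucleoprotein, is present in the cytoplasm of midgut and testis cells in most infected males examined, supporting infection of both organs. The result does not by itself demonstrate production of infectious particles, exclude infection elsewhere or show that sperm carry the virus. Testis localisation is compatible with paternal transmission, which would need crosses to establish. As a description of where the virus is found, the straightforward reading stands.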